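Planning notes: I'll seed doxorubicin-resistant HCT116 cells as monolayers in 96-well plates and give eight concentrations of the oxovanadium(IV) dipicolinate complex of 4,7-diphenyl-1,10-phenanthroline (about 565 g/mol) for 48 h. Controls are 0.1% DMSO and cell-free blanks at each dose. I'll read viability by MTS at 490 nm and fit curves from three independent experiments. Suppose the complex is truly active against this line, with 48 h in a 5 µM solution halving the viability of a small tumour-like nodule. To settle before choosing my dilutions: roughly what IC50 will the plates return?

The plates will probably return an IC50 well below 5 µM. My rough guess is around 1 µM, with 0.2–2 µM plausible, although the size of the shift can only be found by measuring it.

The 5 µM figure belongs to a nodule, so could it carry over to a monolayer? That would require the complex to reach the inner cells about as well as the outer ones, and those cells to be about as sensitive. Neither is likely. The diphenylphenanthroline ligand makes the complex lipophilic, so the outer cell layers should take up and retain much of what arrives, leaving the interior with a lower and later dose. Inner cells also tend to divide slowly and be harder to kill. In my wells, every cell will see the applied concentration from the start, and untreated cells will double about twice in 48 h, so growth arrest alone will lower the MTS signal relative to controls. These differences all push the monolayer IC50 down, plausibly severalfold and perhaps more than tenfold. The DMSO controls and blanks correct for solvent and background absorbance, but cannot remove this gap.

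A narrow series centred on 5 µM could therefore leave most wells near the bottom of the curve. I'll instead use threefold steps from 10 µM, giving about 10, 3.3, 1.1, 0.37, 0.12, 0.041, 0.014 and 0.005 µM. That needs a 10 mM stock, or 5.65 mg/mL, serially diluted in DMSO and then 1:1000 into medium so that every well has 0.1% solvent. One pilot plate will locate the midpoint, and I can tighten the spacing for the three full experiments.

I'll report the result as a monolayer IC50. Any claim about potency in a tumour-like mass will need its own dose-response curve in spheroids.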